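It is easy to label a mutant of the force-sensing channel PIEZO1 drug-insensitive when the activator Yoda1 produces no calcium signal in resting cells. Under stretch, however, the drug can prolong that mutant's currents as fully as ever. Force possibly uncovers a second binding site.

A peptide that separates the sodium channel Nav1.8 from its tether invites a similar mistake. It leaves quiet neurons unaffected but reduces conductance in sensitised ones, probably because the tether protects newly delivered channels from removal. The mechanisms differ, but each effect belongs to a particular state, and an assay conducted outside that state misses it.

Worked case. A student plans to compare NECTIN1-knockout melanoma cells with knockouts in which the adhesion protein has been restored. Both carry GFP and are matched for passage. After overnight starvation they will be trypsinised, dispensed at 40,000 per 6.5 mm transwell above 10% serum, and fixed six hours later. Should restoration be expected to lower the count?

The relevant state here, equivalent to stretch or sensitisation, is attachment to neighbouring cells. The student has enough cells for contact, but the attractant starts drawing them through before junctions can reassemble. Cells containing NECTIN1 are therefore likely to cross nearly as well as those without it, and a sound rescue construct could be discarded as defective.

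Because the cells must construct this state themselves, the correction is a change of order. Trypsinise first, seed at the planned density, and starve on the insert for 12 hours, keeping serum, insulin and IGF1 out of both compartments. Check on a spare insert that the restored cells have α-catenin at their borders. Then begin migration by carrying the intact layers over to serum-containing wells, and compare the counts after six hours.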